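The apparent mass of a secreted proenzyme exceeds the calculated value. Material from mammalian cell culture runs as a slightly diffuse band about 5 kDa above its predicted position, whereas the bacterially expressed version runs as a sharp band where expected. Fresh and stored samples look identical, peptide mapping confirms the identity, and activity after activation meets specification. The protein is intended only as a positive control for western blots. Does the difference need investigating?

No, it does not need investigating for this use. A slightly diffuse band about 5 kDa high is typical of glycosylation, which mammalian cells add to secreted proteins and standard bacterial hosts do not. One or two N-linked glycans could account for the shift, and their variable structures broaden the band. Identity, stability and activity are already established.

When using it as a control:

- Record the observed mass as well as the calculated one, so that nobody mistakes the shift for a fault.
- Start with about 10 to 50 ng per lane and adjust to avoid saturating the signal.
- Use the mammalian version for mammalian samples, since it should run closer to the native proenzyme. Small differences between tissues and cell lines are normal, and activated enzyme may run lower.

If someone later requires proof, treat a denatured sample with PNGase F and run it beside an untreated one. A sharper band near the bacterial version confirms N-linked glycosylation, while a remaining shift may reflect O-linked sugars. Otherwise, use the material as it is.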